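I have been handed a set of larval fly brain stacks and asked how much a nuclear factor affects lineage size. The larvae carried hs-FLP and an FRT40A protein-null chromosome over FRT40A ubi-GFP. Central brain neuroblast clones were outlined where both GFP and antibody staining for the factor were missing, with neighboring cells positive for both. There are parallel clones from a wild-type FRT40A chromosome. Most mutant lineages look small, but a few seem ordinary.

I should compare cell counts directly between mutant and control clones, keeping the ordinary-looking ones in.

Normal lineages in the central brain do make me pause. When clones are recognized by release from GAL80 repression, a neuroblast can heritably silence the intact repressor transgene and pass for a mutant while remaining heterozygous. That would dilute a size effect. But this cross contains no GAL80. The clones were found by loss of a directly expressed marker, and each mutant clone also lacks the protein itself, with stained neighbors showing that the antibody worked. I have no such false fraction to estimate, so the standard analysis applies.

First, I will confirm from the records that both crosses had the same heat-shock timing, food, temperature and age at dissection, since lineage size depends on how long a clone has grown.

Second, I will have the files coded and count with the antibody channel hidden, so that I cannot tell which cross I am looking at.

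Third, I will fix the inclusion rules before counting. A clone must be entirely within the stack and separable from its neighbors. I will treat type I and type II lineages separately because their normal sizes differ. Looking healthy is no ground for removal.

Fourth, I will count nuclei through each clone and record which brain it came from. I will plot every value, then report the difference in mean size with an interval from resampling brains, along with the numbers of clones and animals.

Finally, I will define a small clone from the control distribution and give the proportion of mutants meeting that definition. The remainder are real mutants of ordinary size. They might reflect differences among lineages, compensation or chance, and these images may not tell me which. I will report them as part of the phenotype's range and leave the measured effect unadjusted.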